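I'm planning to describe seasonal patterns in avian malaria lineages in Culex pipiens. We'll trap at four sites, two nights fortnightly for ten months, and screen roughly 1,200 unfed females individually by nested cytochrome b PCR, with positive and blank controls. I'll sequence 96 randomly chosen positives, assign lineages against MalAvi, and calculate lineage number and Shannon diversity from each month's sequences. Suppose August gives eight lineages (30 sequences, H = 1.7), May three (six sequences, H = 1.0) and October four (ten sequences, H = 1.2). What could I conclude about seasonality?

The difficulty is that your months have very different numbers of sequences. Choosing positives at random is fair, but it gives most sequences to the months with most infected mosquitoes. Both lineage count and Shannon diversity tend to rise with sample size, and May's six sequences could never have shown eight lineages.

We can check whether that effect is big enough. One August distribution matching your figures is 12, 6, 4, 3, 2, 1, 1 and 1 sequences per lineage. Drawing six from it gives roughly four lineages on average, with H around 1.2, and drawing ten gives roughly five, with H around 1.4. Your May and October values are only about one lineage and 0.2 units below those averages, well within ordinary sampling variation. An unchanged community could readily produce the whole pattern, even with 1,200 mosquitoes screened, because it is the sequenced infections that inform diversity.

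You could report which lineages were detected in each month, but you couldn't conclude that diversity peaks in August, or that it stays constant. Absence from May or October would also mean little. Compare months by rarefaction to a common sample size or coverage, with intervals, or shuffle month labels within sites while retaining the sample sizes. Sequence every positive from the sparse months, and consider extra trapping then or pooling into predefined seasons. Seasonal prevalence is a separate question that your full screening data can address much better.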